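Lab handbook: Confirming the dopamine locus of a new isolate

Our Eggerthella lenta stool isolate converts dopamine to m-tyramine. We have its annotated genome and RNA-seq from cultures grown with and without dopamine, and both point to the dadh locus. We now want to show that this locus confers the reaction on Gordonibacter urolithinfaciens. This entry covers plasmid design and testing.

Let the whole co-induced cluster define the insert. The three structural genes and their regulators look sufficient, but they give no activity in Gordonibacter, even though it makes dehydroxylases of its own.

1. Mark every neighboring gene that dopamine induces, and keep them all. This choice matters most, because annotation predicts necessity poorly. If the RNA-seq is unusable, take the entire cluster and set its ends by comparison with related clusters.

2. Check that the map contains dadhA–I, dadR and dadS. Besides the subunits DadhA and DadhB, activity requires a helicase-domain protein (DadhD), a hypothetical protein (DadhE), a TorD-like chaperone (DadhF) and two membrane ferredoxins (DadhG and DadhH). Picking familiar maturation genes would miss the first two.

3. If the locus sits among tandem dehydroxylases, inspect the ends of the array for shared accessory genes. These may be expressed constantly and so escape step 1. Use the enzyme's own set, since the catechin set cannot support the dopamine enzyme.

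4. Build the natively regulated version first, as your benchmark. Any cumate-inducible version must still transcribe all the accessory genes. It may remove the need for dadR, but keep dadhD.

5. Incubate with dopamine anaerobically and measure m-tyramine by LC–MS/MS beside an empty-vector control. Cells can make the enzyme without its being active.

6. If there is no product, look for the protein. Its absence points to regulation or dadhD, while its presence suggests faulty maturation or electron transfer.

7. Shorten only a working plasmid, one gene at a time. The predicted membrane anchor dadhC, dadhI and dadS are each dispensable alone, but removing them together needs its own test.

These gene assignments rest on one locus in one host, and the accessory mechanisms are predictions. Step 7 lets you check which genes your isolate's enzyme needs.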